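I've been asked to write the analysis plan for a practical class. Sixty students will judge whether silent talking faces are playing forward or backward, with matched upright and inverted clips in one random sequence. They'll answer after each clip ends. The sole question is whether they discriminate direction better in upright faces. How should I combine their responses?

A striking change that makes things look wrong will be mixed into a judgment of whether something else looks wrong. That can draw answers toward the irrelevant feature, and its comings and goings may distract. This is probably why interleaving can make upright faces attract more "forward" responses and inverted ones take longer.

To be misled, though, we'd have to interpret response preference or speed, and our only question concerns discrimination. A lean toward "forward" raises both hits and false alarms, and d′ separates that lean from sensitivity. The upright sensitivity advantage appears whether orientations are mixed or blocked.

The random sequence stays. For each student and orientation, I'll compute d′ = z(H) − z(F), where H and F are the proportions of forward and backward clips called "forward", then run a paired comparison across students.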